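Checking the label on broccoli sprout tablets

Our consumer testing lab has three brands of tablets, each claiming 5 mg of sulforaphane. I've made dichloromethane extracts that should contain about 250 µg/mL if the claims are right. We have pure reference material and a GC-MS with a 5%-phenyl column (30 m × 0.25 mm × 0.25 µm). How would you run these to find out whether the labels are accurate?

Elute sulforaphane during a 150 °C oven hold. An ordinary ramp can destroy part of it within the column, however gentle the injection.

Set helium to 1.5 mL/min. Program 60 °C for 1 minute, 10 °C/min to 150 °C for 14 minutes, then 20 °C/min to 280 °C for 10 minutes. Lengthen the middle hold if the peak hasn't finished. Choose 225 °C and a 20:1 split for injection, and 250–290 °C for the transfer line. The compound crosses those parts quickly enough to tolerate them.

Start with your reference material in full scan, watching m/z 113 for 3-butenyl isothiocyanate. Look beyond its sharp early peak, because product formed in the column arrives as a broad hump shortly before sulforaphane. You want no hump, and an early peak below 1% of the two peaks' total area. Do check, as these settings come from a single instrument and lack full validation.

Next, build a calibration bracketing your extracts, with 2,6-dimethylphenyl isothiocyanate as internal standard. Report "free sulforaphane." You won't see protein-bound material or unhydrolyzed glucoraphanin, so a shortfall alone doesn't prove mislabeling.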